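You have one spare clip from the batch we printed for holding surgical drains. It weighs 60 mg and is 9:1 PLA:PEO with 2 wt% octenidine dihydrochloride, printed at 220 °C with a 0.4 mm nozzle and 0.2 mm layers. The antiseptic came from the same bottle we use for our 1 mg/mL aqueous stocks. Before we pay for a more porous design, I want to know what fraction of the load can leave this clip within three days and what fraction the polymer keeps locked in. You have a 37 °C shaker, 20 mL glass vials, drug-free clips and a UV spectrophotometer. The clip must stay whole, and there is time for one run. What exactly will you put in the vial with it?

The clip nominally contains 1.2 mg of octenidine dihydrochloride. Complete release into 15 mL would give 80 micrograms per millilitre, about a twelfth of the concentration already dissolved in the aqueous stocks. But is the drug in the clip still the material in those stocks? It has passed through a melt at 220 °C, where an amine hydrochloride might lose HCl and leave a much less soluble form. If so, water would show little release however open the polymer was, and we would buy porosity for the wrong reason.

Chemistry only identifies that risk. That octenidine does tend to become poorly water-soluble after such heating is a result, based on limited experimental evidence, which these facts cannot supply, and HCl loss remains just a possible cause. Heating a little powder and trying to dissolve it would reveal the change.

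With one run, the medium must hold either form. A nonionic surfactant can carry hydrophobic drug in micelles without swelling PLA as ethanol might.

I will put the whole clip in 15.0 mL of 2 wt% Tween 20 in water and shake it at 37 °C for 72 hours. Beforehand, I will confirm that powder heated at 220 °C for five minutes dissolves in this medium to at least 240 µg/mL. I will read at 280 nm against standards in Tween, subtracting a drug-free clip blank. Concentration divided by 80 µg/mL gives the fraction able to leave, and the remainder estimates retention. I am fairly confident in this medium.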